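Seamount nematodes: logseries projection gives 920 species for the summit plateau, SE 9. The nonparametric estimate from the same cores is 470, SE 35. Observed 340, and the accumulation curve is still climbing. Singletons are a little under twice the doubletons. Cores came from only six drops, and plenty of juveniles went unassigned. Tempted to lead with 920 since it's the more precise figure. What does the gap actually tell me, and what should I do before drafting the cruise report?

Don't lead with 920. Its SE of 9 is probably Fisher's variance for a species count at work, which levels off near alpha × ln 2 and ignores how little you sampled. Your figures suggest an SE nearer 45, before model error or clumping.

The gap mostly shows that the methods answer different questions. The nonparametric figure is a lower bound, while the projection assumes that one logseries holds across the entire plateau.

Nor does the gap refute the logseries. That model predicts about twice as many singletons as doubletons, close to what you have, and Chao1 would then give roughly the observed count plus alpha, however rich the plateau is.

Before drafting, I'd do these checks:

- Verify the total abundance you projected to. If 470 is Chao1, your figures suggest an alpha near 135, so 920 implies only around 100,000 nematodes, far too few for a plateau.
- Recompute the projection's variance as U + (U/alpha − X + x)² × alpha/(s/alpha − x). Here s is observed species, U is projected minus observed, x = n/(n + alpha) for n identified individuals, and X is the same for plateau abundance.
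- Recalculate both estimates leaving out each drop in turn, and calculate Chao2 by drop, since cores within a drop aren't independent.
- Limit accumulation curve extrapolation to about twelve drops.
- Use identified individuals consistently in the fit, and report the unassigned fraction. Juveniles may hide extra species, which barcoding a subset could reveal.

For the report, I'd write: "Six drops yielded 340 species, with accumulation still rising. Estimated minimum richness is about 470 (SE 35), excluding unassigned juveniles." Include the projection, once checked, only as a model-dependent scenario with its corrected interval.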